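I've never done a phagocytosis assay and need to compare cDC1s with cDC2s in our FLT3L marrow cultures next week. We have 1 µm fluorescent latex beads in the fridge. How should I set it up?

I would feed the beads to the unsorted culture and separate the subsets by flow cytometry, so both see identical conditions. Include CD115 and CX3CR1 in the panel, because precursors expressing both can fill half the MHCII-high cDC2 gate in these cultures and take up beads avidly, inflating apparent cDC2 uptake. Use day 8 or 9 cultures, ideally from three mice.

1. Check the bead spectrum against your panel. The beads are very bright, so leave neighbouring channels free where possible.
2. Harvest gently and plate 200,000 cells in 200 µL of complete medium per well of a round-bottom 96-well plate. Rest them for 30 minutes at 37°C.
3. Wash the beads if they contain azide, then vortex and briefly sonicate them. A 2% solids stock of 1 µm beads holds about 36 million per µL.
4. Add ten beads per cell and incubate duplicate wells for 30, 60 and 120 minutes, staggering additions so they finish together.
5. Include wells without beads and a prechilled plate kept on ice with beads to measure surface binding. Cytochalasin D at 5 to 10 µM, added 30 minutes beforehand and left in, is a useful extra control alongside DMSO alone.
6. Stop with ice-cold PBS containing 2% serum and 2 mM EDTA, and wash three times.
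7. Block Fc receptors and stain cold for viability, CD11c, MHCII, B220, XCR1, CD24, SIRPα, CD115 and CX3CR1. Among live, B220-negative cells expressing CD11c and MHCII, cDC1s are XCR1-positive and CD24-high, while cDC2s are SIRPα-high, MHCII-high and negative for CD115 and CX3CR1. Set those last two boundaries with fluorescence-minus-one controls, and analyse the double-positive precursors separately. Keep scatter gates generous because beads raise side scatter.

Report the percentage of bead-positive cells after subtracting each subset's cold control, treating each mouse as one replicate. Modest cDC2 uptake is normal. You can usually also resolve peaks for one, two and three or more beads.

Run a small pilot with 3, 10 and 30 beads per cell, and choose a ratio that leaves both subsets well short of saturation. If cold binding is high, spin the cells through a serum cushion and confirm internalisation by confocal. If your real interest is dead-cell uptake, use labelled apoptotic cells, because beads can miss that cDC1 specialisation.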